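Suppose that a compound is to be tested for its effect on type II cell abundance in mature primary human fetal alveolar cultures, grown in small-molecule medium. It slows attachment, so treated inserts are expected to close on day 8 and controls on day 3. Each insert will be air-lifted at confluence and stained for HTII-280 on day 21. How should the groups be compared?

Model answer. A change of conditions is being triggered by a milestone that the groups reach at different times. Whenever a population expands better before such a change than after it, the groups receive unequal opportunities for growth, which can pass for a treatment effect.

Here, treated inserts get five more days under medium. Type II cells accumulate better submerged, largely after the type I-like sheet has formed, possibly because it serves as a niche. Controls lifted on day 3 will have reduced numbers, and the compound could be credited with an increase that reflects the schedule. Its own effect on sheet formation makes the size of that bias unpredictable.

No statistical test can separate treatment from lift day in this design. Lifting at confluence should be replaced by a common period of 7–14 days submerged to build the population, then 7–14 days in air to mature junctions and surfactant production. Given the slower group, lift everything on day 14 and stain on day 21. Compare HTII-280+ cells both per area and as a percentage of nuclei.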